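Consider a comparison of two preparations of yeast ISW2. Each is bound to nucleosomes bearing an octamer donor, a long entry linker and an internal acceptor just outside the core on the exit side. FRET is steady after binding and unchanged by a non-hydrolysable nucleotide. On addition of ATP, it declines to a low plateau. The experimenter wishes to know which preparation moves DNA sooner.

The acceptor lies on the exit side, so sliding carries it away from the histones. An entry-side dye, by contrast, may obstruct movement into the core and cause resets. Reports of this conflict, and users of entry labels should check gel sliding against unlabelled nucleosomes. Here no dye is drawn inward, and binding leaves the signal unchanged, so the decline can be read as translocation. Exclude blinking and bleaching, select one octamer labelling class, and compare the preparations by their mean delay from ATP addition to the start of the decline.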